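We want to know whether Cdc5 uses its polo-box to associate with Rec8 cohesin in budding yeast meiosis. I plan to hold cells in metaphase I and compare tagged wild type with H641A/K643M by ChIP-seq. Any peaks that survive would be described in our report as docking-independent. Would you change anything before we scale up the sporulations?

Your only mutant changes just the two residues that contact phosphate. In mitotic G2/M arrest, it preserves roughly 50–70% of cohesin-site signal, even though that recruitment is almost entirely through docking on Scc1. Rec8 may behave similarly, so run a pilot.

Add W517F/V518A/L530A, which nearly empties mitotic cohesin sites. It needs a wild-type copy for growth, which you should silence in meiosis. Compare both mutants with wild-type and untagged strains by ChIP-qPCR at a few Rec8 sites in three independent cultures, and blot for soluble Cdc5. Follow up with grouped alanine substitutions in Rec8, including serines and threonines outside Cdk motifs, checking that Rec8 still binds chromosomes.

Should peaks survive in your present design, you could safely write that "association does not strictly require H641 and K643." Calling them "docking-independent" would overreach, as would asserting from the mitotic behaviour alone that they depend on docking.

Scale up with H641A/K643M alone only if it falls to background at normal protein levels. Otherwise, include the triple mutant.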